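Disrupting an ion channel's anchoring can leave its current looking normal until the cell is sensitized. In cultured embryonic mouse sensory neurons, a peptide that displaces the sodium channel Nav1.8 from the scaffold protein ankyrin-3 produces no detectable drop in sodium conductance in unstimulated cells. After cAMP stimulation, it lowers conductance by roughly a third relative to a scrambled peptide. Ankyrin-3 knockdown shows the same dependence on stimulation. The usual approach of treating unstimulated cultures and recording sodium current can therefore make you discard a peptide that works.

Blocking endocytosis abolishes the peptide's effect. The likely reason stimulation matters is that cAMP, through protein kinase A, sends extra channels to the surface, where they need ankyrin-3 to escape endocytosis. Alternatively, cAMP may speed the removal of unanchored channels already there.

In these cultures, pretreat with peptide and then stimulate just before recording. Conditions that work are 30 µM lipidated peptide for 24 hours, followed by 250 µM 8-Br-cAMP, a membrane-permeant cAMP analog, for 30 minutes at 37°C. Measure maximum conductance by whole-cell voltage clamp in 500 nM tetrodotoxin, which leaves mainly Nav1.8 current. Compare against scrambled-peptide cells given the same stimulation on the same day. Look at capacitance too, because it can be higher in stimulated, peptide-treated cells, which would exaggerate a drop in conductance per picofarad.

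Adult mouse sensory neurons cultured from ganglia on the injured side in a sciatic neuroma model respond to the peptide without added cAMP, so recording them unstimulated is fine. Neurons from the uninjured side show no such drop. Unstimulated recordings also remain appropriate for asking what the peptide does to unsensitized cells. In embryonic cultures, it slightly depolarizes such cells, lowers spike overshoot and, when applied to the whole neuron, raises evoked calcium flux.

Whether cAMP unmasks the effect in uninjured adult neurons, in other species, or with other peptides or anchoring interactions isn't established. In those settings, split the same cultures and compare the peptide's percentage reduction in conductance, relative to scramble, with and without 8-Br-cAMP. A clearly larger percentage reduction with cAMP means that unstimulated recordings would understate the peptide's activity.

By default, when testing Nav1.8–ankyrin-3 disruption in uninjured cultures, include cAMP stimulation before recording, and do not reject a peptide on unstimulated conductance alone.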